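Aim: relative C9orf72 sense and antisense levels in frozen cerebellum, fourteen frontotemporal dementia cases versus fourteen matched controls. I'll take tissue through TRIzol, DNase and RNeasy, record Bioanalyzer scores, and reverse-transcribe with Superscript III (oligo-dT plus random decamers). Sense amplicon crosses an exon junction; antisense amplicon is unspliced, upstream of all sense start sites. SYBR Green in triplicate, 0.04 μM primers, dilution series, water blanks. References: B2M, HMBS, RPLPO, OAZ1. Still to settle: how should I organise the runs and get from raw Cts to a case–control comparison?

The assay that most affects your layout is the antisense one, because its unspliced target is indistinguishable from genomic DNA and water blanks won't reveal carryover. Roughly, 10 ng of cerebellar RNA represents a few thousand cells, originally containing perhaps 5,000 copies of the locus. If TRIzol leaves 1% and DNase removes 99% of that, less than one copy reaches each well. Even one antisense transcript per ten to a hundred cells supplies tens to hundreds. DNA is therefore unlikely to dominate. A no-RT well for each donor, negative or at least five cycles later, would put its contribution at about 3% or less.

I also considered whether 40 nM primers would run out. A 20 μL reaction contains about 5 × 10^11 of each, against roughly 10^10 to 10^11 products at threshold. Expect a low plateau and possibly slower annealing, but a low threshold should still catch exponential growth. Raise the concentration only if the dilution series shows poor efficiency or curvature across your samples' range.

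Your design should work. Balance cases and controls across extraction and reverse-transcription batches, then run all 28 donors for each gene on one plate. Triplicates take 84 wells, so 384-well plates leave room for standards and controls. With 96-well plates, keep matched pairs together and include shared calibrators. Check melt curves, average the triplicates, and convert each Ct to E^(calibrator Ct − sample Ct), where E is that assay's amplification factor per cycle. Confirm that the references are stable across groups, divide by their geometric mean, and take log2. Compare sense and antisense separately using one value per donor, with RNA integrity as a covariate and a pair term if individually matched. Report each as a case–control fold change with its confidence interval.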